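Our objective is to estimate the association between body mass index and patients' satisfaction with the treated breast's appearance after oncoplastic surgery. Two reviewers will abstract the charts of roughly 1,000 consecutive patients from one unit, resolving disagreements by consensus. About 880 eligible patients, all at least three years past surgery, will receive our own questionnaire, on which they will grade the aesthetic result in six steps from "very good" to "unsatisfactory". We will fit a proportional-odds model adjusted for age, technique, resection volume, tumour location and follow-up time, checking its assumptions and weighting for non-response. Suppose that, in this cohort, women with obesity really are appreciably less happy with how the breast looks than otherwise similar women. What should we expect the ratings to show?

Let's follow one woman through this. She is at least three years past surgery, so swelling has resolved and her scars have largely matured. She sees the breast daily, opens our questionnaire, perhaps leaves it for a week, and then picks a grade. Her mood may move her a step, but her settled opinion survives both that wait and the return post.

Could our home-made question miss that opinion? To erase the association, her answer would have to be almost unrelated to how she feels about the breast, or women with obesity would have to grade the same dissatisfaction consistently more kindly. We are asking her directly about appearance, in ordered everyday terms, so neither is likely. Lack of validation mainly limits comparison with other instruments.

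She might also be too disappointed to reply. Weighting cannot fully repair that, but hiding an appreciable difference would require strong selective non-response that differs by body mass index, and nothing here suggests it.

We should therefore expect women with obesity to give worse ratings, with an adjusted odds ratio above one for a less favourable grade. Many in both groups may still choose the top grades, and noise may soften the estimate, but several hundred replies should reveal the shift.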